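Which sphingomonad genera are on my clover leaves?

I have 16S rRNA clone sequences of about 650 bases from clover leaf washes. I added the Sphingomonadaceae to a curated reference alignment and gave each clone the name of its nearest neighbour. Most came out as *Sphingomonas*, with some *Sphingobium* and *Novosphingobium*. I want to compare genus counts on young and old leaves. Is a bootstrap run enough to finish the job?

Best answer: Test the references first. Few bases separate close genera, so small errors in a curated alignment can move branches, and a reference label can cover unrelated lineages. Bootstrapping only resamples the same columns, errors included.

1. Export references spanning each candidate group. Add near-full-length sequences from cultured members of every neighbouring genus, including those absent from your hits, such as *Sphingopyxis*. A missing genus cannot attract its mislabelled relatives.
2. Strip all gaps and align references and clones together in MAFFT. This step matters most.
3. Select a substitution model from the data, and build maximum likelihood and Bayesian trees.
4. Repeat with everything trimmed to your region, and with the original alignment.
5. See whether references sharing a label stay together. If they split, find which part each clone joins.

Count a clone under a genus only if its placement stays supported at both lengths after realignment. Otherwise, give the family and database label.

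The evidence for this problem comes from freshwater Comamonadaceae. Your references may be fine, and comparing these trees is how you find out.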